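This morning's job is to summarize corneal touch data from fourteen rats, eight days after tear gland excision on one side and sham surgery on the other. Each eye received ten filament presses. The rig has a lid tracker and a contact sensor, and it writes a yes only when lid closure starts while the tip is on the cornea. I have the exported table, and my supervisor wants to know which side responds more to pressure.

First I need to establish what earns a yes. If blinks after withdrawal were included, a dry eye that responded less to pressure could still outscore its partner. Here the rig accepts only closures that start during contact, so release blinks cannot have entered the table. These counts already answer my supervisor's question and need no rescoring. I will divide each eye's yes count by its valid presses, multiply by 100, and compare the two sides within rats as usual.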